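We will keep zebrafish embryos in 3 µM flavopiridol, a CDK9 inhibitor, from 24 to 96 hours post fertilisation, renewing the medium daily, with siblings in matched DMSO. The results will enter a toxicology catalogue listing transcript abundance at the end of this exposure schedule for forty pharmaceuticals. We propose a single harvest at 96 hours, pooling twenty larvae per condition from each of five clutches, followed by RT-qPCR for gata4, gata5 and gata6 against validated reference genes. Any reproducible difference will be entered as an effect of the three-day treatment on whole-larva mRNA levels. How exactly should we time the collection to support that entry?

What does the entry have to support? It reports whole-larva mRNA at the end of a fixed exposure. It makes no claim about direct regulation or the path taken to get there.

Could one harvest miss something? CDK9 inhibition curbs elongation, so short-lived transcripts fall early, and some may later recover. The drug could also decay or stick to the dish between renewals. Would that make the entry wrong? I don't think so. Those changes belong to the schedule being catalogued, provided the final interval is consistent.

Which tissues end up in the tube? These genes are expressed in the heart and gut-associated organs. Treated larvae may be delayed or have smaller organs, which would shift the totals. That is still a treatment effect on whole-larva levels, so I'd match by age. Heavy mortality would restrict the result to survivors, but you would see it during renewals.

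What happens at normalisation? A transcription inhibitor can lower reference transcripts too. You have validated yours, which I take to mean under this treatment, so I set that aside. Five clutches give five paired biological replicates, which suits the comparison.

Can anything change between dish and lysis? Flavopiridol binds reversibly, so transcription could resume during a long wait in clean water. A normal prompt harvest leaves little time for that. Daily rhythms should also cancel when siblings are collected together.

I see no good reason to add time points, and I'm confident a single harvest supports this entry. I'd time each clutch from fertilisation, dose at 24 hours, and renew at 48 and 72 hours. At 96 hours, with no further renewal, I'd take twenty live larvae straight from each condition's medium and freeze or lyse them within a few minutes. I'd process each treated pool beside its DMSO siblings. Then I'd record the result as abundance at 96 hours, after 72 hours of exposure and 24 hours after the last renewal.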